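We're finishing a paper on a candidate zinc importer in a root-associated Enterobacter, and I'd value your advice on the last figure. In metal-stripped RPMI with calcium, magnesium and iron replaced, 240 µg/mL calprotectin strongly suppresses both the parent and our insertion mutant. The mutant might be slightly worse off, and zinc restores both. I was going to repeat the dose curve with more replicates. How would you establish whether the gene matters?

Before adding replicates, rebuild the figure around a dose curve with 25 µM manganese throughout and zinc left out. Your parent is probably manganese-starved, which conceals the benefit of its importer. At 240 µg/mL, calprotectin can hold about 10 µM manganese, so this supplement should leave zinc as the sole shortage. Your present rescue proves little, because excess zinc also blocks manganese capture. The convincing pattern is separation with manganese alone, abolished by zinc. Reports on this are inconsistent, so test it on a small scale and verify that both strains tolerate the manganese.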